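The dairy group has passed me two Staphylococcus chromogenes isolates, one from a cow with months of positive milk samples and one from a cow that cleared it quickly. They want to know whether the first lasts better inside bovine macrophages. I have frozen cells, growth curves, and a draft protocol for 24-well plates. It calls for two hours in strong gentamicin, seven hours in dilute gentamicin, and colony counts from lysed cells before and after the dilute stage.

The seven hours in dilute drug are what I need to change. Macrophages continually swallow fluid, gentamicin included, and a concentration that does little in medium may still lower intracellular counts. If the quickly cleared isolate happens to be more sensitive, I could get exactly the answer everyone expects for the wrong reason. Using the same dose for both would not protect me.

My plan is as follows.

1. I will follow killing of each isolate over time in the macrophage medium and take the lowest dose that kills both completely in one to two hours.
2. I will plate the inocula, infect at about one bacterium per cell for an hour, wash three times, and apply that dose for two hours.
3. I will wash each well three times with 1 ml of warm drug-free medium, then lyse and plate the baseline wells.
4. The other wells will get 500 µl of warm complete medium without antibiotics. Our usual bottle contains penicillin and streptomycin, so I need a fresh one.
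5. I will plate supernatant after the washes, at hours six and eight, and just before harvest.
6. At hour ten, I will inspect the monolayers, wash, lyse, and count colony-forming units (CFU).

Percentage uptake will be 100 × baseline CFU / inoculum CFU, and survival will be final CFU / baseline CFU.

These ratios are only useful if supernatant CFU per well stay small relative to lysate CFU. Should the pilot show much regrowth, I will tighten the kill and washes, change the medium periodically, or harvest earlier. My last resort is the lowest effective maintenance dose, with drug-free wells beside it.

Evidence on the size of this bias is thin for bacteria that remain in phagosomes. A few wells run on the draft protocol will let me check it. If a difference shows up only there and matches drug sensitivity, I won't credit it to persistence.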